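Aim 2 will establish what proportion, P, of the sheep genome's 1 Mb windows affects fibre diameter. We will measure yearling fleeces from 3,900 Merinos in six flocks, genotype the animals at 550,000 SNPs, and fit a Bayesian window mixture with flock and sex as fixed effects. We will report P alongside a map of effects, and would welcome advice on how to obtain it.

This aim counts active groups of variables while having far more variables than measurements. In such problems, a group with no real influence may still contain a combination that matches the errors by chance, and so get counted. Your groups are windows of roughly 200 SNPs, and the errors are the unexplained differences among fleeces. I would suspect an overestimate, making fibre diameter look more polygenic than it is.

With cattle at similar dimensions, a common-variance model can include nearly all windows, probably for this reason. Giving each window its own variance merely strands P near its initial value. That evidence comes from simulation, and sheep will need their own check.

Please specify that P will be estimated in a common-variance pilot on about 50,000 evenly spaced SNPs, with ten SNPs expected to enter each included window and chains begun at 0.04 and 0.4. First simulate traits with known P on your Merino genotypes, which the pilot should recover. If it doesn't, try a sparser panel or report a range of assumed values. If it does, fix P at the pilot's posterior mean for fibre diameter, and build the map from all SNPs, expecting two per included window and recalculating the variance prior.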